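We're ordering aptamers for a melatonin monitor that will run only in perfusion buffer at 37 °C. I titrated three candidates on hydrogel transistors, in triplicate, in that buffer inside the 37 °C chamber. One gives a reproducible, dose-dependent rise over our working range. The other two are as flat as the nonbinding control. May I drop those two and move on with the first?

A hasty rejection can lose a good aptamer when screening and operating temperatures differ, because the shape change that reveals a neutral target can disappear or reverse with temperature. You screened at your only operating temperature, in the working buffer, so your choice stands. Drop the two, recording them as unresponsive under these conditions, with binding undetermined. For the first, fit output change against concentration as S = Smax·c/(K + c) on each device, and read unsaturated samples with c = K·S/(Smax − S). Go ahead and order it.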